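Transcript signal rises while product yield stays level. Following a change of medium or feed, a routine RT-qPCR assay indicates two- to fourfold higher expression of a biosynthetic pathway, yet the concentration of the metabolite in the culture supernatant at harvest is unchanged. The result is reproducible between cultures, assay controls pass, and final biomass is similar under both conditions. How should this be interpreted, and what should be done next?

The transcript increase is probably real, but either transcription does not limit yield or only part of the pathway has risen. Consider these explanations, likeliest first.

1. Precursor or cofactor supply is limiting, so extra enzyme has nothing more to work on. Feed a known precursor, starting around 1 to 5 mM if tolerated, and adjust the feed if yield rises.
2. The increase is brief or incomplete. One gene at one time may not represent the pathway over the whole run, and even its neighbours in an operon may stay level or fall. Measure each gene from your remaining cDNA, including tailoring and export genes, and call the pathway upregulated only if they agree. Sustain the inducing feed if expression fades.
3. Extra product stays in the cells. Extract the pellet, and switch to whole-broth extraction or improve export if it is there.
4. Product is degraded or inhibits its own synthesis. Harvest earlier or, for a hydrophobic metabolite, capture it with about 2% adsorbent resin.

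The quickest way to separate these is one time course in both conditions, with triplicate cultures and a precursor-fed arm. Measure transcripts, biomass and product in both pellet and supernatant at four or five points. Plot each gene separately to see which track the product, allowing for a lag. Also incubate product in spent medium to check stability, and assay a diluted sample, since a saturated product assay can hide a real increase.

If nothing emerges, use targeted proteomics to see whether enzyme levels rose, and LC-MS to look for an accumulating intermediate, which would point to the slow step.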